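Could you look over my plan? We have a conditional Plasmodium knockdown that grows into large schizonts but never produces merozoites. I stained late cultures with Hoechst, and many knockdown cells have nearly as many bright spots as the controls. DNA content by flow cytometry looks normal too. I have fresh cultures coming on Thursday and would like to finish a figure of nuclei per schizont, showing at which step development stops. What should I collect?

Collect Giemsa smears alongside Hoechst aliquots from the same late cultures. Chromosomes segregate inside an intact envelope, so several of your spots could share one nucleus, disguising a failed final division.

Score "Giemsa nuclei" and "Hoechst foci" separately, starting with 100 schizonts per stain and condition in three independent experiments. Use identical bins, and compare knockdown with control within each stain. Many foci but few Giemsa nuclei suggests segregation without the final division. If both counts are normal, suspect segmentation. Giemsa can merge crowded nuclei, so image the envelope before asserting either.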